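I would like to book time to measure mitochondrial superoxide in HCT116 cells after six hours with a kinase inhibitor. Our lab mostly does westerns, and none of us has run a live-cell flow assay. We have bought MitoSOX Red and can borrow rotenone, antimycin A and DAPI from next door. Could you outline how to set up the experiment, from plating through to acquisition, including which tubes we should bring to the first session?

Book an hour with facility help for a pilot. Two days before, seed 200,000 cells per well in six-well plates.

After the six-hour treatment, trypsinize, keeping floating cells, and stain with 1 µM freshly dissolved MitoSOX in warm HBSS for 20 minutes at 37 °C in the dark, maintaining the inhibitor. Wash, resuspend in 400 µL, filter and add 0.5 µg/mL DAPI. Don't fix.

Bring unstained, DAPI-only (half heat-killed), MitoSOX-only and unstained inhibitor-treated cells, since some inhibitors fluoresce. Add double-stained vehicle, inhibitor and positive control tubes. For the positive, add 10 µM antimycin A five minutes into staining, skipping rotenone, which can blunt it.

Acquire 10,000 DAPI-negative single cells in the PE channel within 30 minutes and compare medians. Keep staining-to-reading times equal, because the signal keeps developing.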